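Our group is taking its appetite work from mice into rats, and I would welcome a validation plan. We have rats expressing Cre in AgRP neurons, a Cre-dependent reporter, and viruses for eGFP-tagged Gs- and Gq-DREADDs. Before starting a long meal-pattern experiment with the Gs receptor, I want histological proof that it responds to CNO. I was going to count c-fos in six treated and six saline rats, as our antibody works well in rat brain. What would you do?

I would build the validation around phosphorylated CREB (pCREB). In mouse AgRP neurons, Gs activation can raise pCREB and drive feeding for days without a detectable rise in c-fos, whereas Gq induces c-fos without detectably raising pCREB. Counting only c-fos could therefore make you abandon a functional receptor. The mouse evidence is slim and may not transfer to rats, so begin with a pilot that measures both.

1. Set up Gs rats given CNO, Gs rats given saline, and reporter-only rats given CNO. Add Gq rats given CNO to show that you can detect c-fos in these cells.
2. Test freely fed animals early in the light phase, because hunger can raise pCREB by itself. Fast a separate group for 20 hours as a positive staining control.
3. Start from the mouse conditions of 1 mg/kg CNO intraperitoneally and perfusion at two hours.
4. Stain for eGFP with an antibody. Enough receptor to signal may still be too little to see unaided.
5. For each rat, calculate 100 × (cells positive for pCREB and reporter) / (reporter-positive cells). Score c-fos likewise, but drop no animal for lacking it.
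6. Take the pilot's pCREB difference, Δ, and between-rat standard deviation, σ. Use about 16(σ/Δ)² + 1 rats per group for 80% power at two-sided α = 0.05. If Δ equals σ, that means 17, so six may be too few.
7. Seek independent support in other rats by measuring hypothalamic Agrp mRNA at two hours and food intake over 72 hours. Mouse biology suggests a two- to threefold mRNA rise. Do not require depolarization, which a working Gs receptor may not produce.
8. Call c-fos unchanged only if the confidence interval for its difference falls within a margin chosen beforehand.

Proceed to the meal-pattern work if pCREB rises above both negative controls, even if c-fos stays flat.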